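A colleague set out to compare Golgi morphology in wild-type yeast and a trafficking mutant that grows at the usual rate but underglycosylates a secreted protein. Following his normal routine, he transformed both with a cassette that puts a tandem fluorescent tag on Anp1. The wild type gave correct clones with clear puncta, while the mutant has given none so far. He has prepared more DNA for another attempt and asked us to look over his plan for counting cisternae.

**Review**

Switch to a Golgi marker outside the impaired pathway, ideally one that has already been tagged in this mutant. Repeating the transformation with more DNA risks recovering a suppressor or a clone that has lost part of the tag.

Anp1 helps mannosylate cell wall proteins. A large tag probably costs it a little activity, which can matter when glycosylation is already poor. Healthy growth is no reassurance, since ecm9Δ cells grow normally yet can resist tagging of Anp1 or Mnn9.

Success would leave a second problem. These enzymes are held in the Golgi by retrograde transport, and in ecm9Δ both are depleted there. If this mutant behaves similarly, faint puncta could be mistaken for lost cisternae, even with a compact tag.

Start by completing the list of defects, including mannoprotein layer thickness and sensitivity to calcofluor white and zymolyase. Remove every candidate in the affected pathway, including Vrg4, which supplies the enzymes' GDP-mannose. Then search strain records for a Golgi fusion that the mutant accepts. In ecm9Δ, the one to try is Yol107w with C-terminal 3×EGFP.

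Next, transform both strains in one session and include a tolerant locus such as SEC7. The first attempt lacked this control, so poor transformation remains a possible explanation. If the candidate alone fails, in the mutant alone, suspect a genetic interaction and move on. Lethality can be tested by tagging a heterozygous diploid and dissecting tetrads.

Use the existing wild-type Anp1 strain to confirm the new marker's compartment. In both backgrounds, compare it with Sec7, which marks late cisternae, and measure overall and punctate fluorescence before counting. Finally, check that restoring the gene reverses any change.

How widely the ecm9Δ behavior applies is unknown, and its mechanism is unproven. Yol107w also needs checking for cis specificity and, if made red, for brightness and tolerability.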